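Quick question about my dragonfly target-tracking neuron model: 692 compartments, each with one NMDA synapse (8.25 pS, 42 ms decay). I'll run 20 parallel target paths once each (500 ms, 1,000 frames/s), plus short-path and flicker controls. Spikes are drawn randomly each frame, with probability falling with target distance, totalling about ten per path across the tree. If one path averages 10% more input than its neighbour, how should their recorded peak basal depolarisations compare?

The expected response follows from the synaptic strength. An 8.25 pS conductance with roughly 60 mV of driving force passes about 0.5 pA, and less under magnesium block. Ten such events scattered over the tree should sum approximately linearly, so 10% more input should raise the mean peak by something approaching 10%, given similar timing and dendritic locations.

Each path is run only once, however, so the question is whether random variation is small beside that difference. The 692 compartments and 500 frames provide many opportunities for a spike, but the noise is set by the number that actually occur. That count is approximately Poisson, giving 10 ± 3.2 spikes for one path and 11 ± 3.3 for its neighbour. The expected difference is one spike, with a standard deviation of √21, or about 4.6. For that difference to reach two standard deviations in a single run, each path would need roughly 800 spikes.

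Taking the peak does not rescue the comparison. With a 42 ms decay, ten spikes spread over 500 ms overlap only a few at a time, so the peak depends on chance clustering and on where those spikes land. Run-to-run variation of roughly 30% is plausible. The short-path and flicker controls are separate random draws and cannot remove it.

The two recorded peaks will therefore differ mostly by chance, often by 30% or more in either direction. The more strongly driven path should give the larger peak only about 55 to 60% of the time, so a single-run map across the 20 paths cannot resolve differences of this size. Roughly 150 to 200 independent runs per path would give a good chance of detecting the difference in mean peak. Alternatively, driving each synapse with its expected spike rate would show the underlying spatial tuning without sampling noise, although it would underestimate the stochastic peaks.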